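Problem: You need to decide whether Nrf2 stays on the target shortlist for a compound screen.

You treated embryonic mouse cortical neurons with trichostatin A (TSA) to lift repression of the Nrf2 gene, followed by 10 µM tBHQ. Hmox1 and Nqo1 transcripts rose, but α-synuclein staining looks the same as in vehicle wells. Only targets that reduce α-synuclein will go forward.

Action: Keep Nrf2 listed until you have retested with a gentler activator. Rising target transcripts do not show that tBHQ is harmless. From about 10 µM it stresses neurons independently of Nrf2, and oxidative stress favours α-synuclein aggregation. This may hide a real benefit, although the explanation is unproven.

1. Expose astrocytes and, separately, astrocyte-free neurons to tBHQ (1, 10 and 50 µM) or CDDO-TFEA (5, 50 and 250 nM) for 8 hours.
2. Use astrocyte Srxn1 qPCR to find doses giving equal Nrf2 activation. Repressed neurons cannot report this.
3. At those matched doses, compare neuronal expression of the stress gene Jun, then survival at 24–48 hours. Keep an active dose that disturbs neither. Expect 250 nM CDDO-TFEA to qualify, but verify it in your cells.
4. Repeat the experiment with 1 µM TSA for 8 hours, followed by that activator for 24 hours.

Advance Nrf2 if the pair lowers α-synuclein, neither drug works alone, and Nrf2 knockout abolishes the effect. Dropping it now could discard a useful target because of one unsuitable compound.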